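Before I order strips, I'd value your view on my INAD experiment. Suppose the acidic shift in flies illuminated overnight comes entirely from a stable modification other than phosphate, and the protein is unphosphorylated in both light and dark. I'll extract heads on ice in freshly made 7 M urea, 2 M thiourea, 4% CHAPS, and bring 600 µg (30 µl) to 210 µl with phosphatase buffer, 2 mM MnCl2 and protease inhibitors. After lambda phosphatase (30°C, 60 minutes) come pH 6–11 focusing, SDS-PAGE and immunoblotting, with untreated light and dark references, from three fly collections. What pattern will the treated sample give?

INAD leaves the heads carrying its stable modification, and cold urea and thiourea solubilize it while largely inactivating endogenous enzymes. Sevenfold dilution leaves 1 M urea, about 0.3 M thiourea and 0.6% CHAPS. Lambda phosphatase may work under these conditions, but INAD has no phosphate to lose.

The warm hour could alter charge independently, and the untreated references would not share that change. However, enzymes would have to refold and modify much of the INAD, which is unlikely with cofactors diluted and proteases inhibited. Carbamylation could add acidic spots, but fresh 1 M urea generates very little cyanate in an hour at 30°C.

At focusing, buffer salts and diluted denaturant could cause streaking or loss, without giving a discrete return to the dark position. All samples should be cleaned up alike and redissolved in full-strength rehydration solution. Electrophoresis and blotting then preserve the focused positions.

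The treated light sample should therefore retain its acidic shift, matching the untreated light reference and remaining more acidic than the dark one. Interpreting that as evidence against phosphate would also require showing that the enzyme dephosphorylates a known phosphoprotein in the same mixture.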